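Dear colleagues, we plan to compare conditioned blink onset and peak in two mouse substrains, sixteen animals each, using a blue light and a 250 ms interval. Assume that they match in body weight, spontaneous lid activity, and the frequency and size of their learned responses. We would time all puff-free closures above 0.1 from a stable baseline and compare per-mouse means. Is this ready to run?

Thanks for checking. A permissive threshold lets a score pick up influences beyond the intended one, which misleads when they fall unequally on the groups. Silencing RNAs can be misranked in a comparable way when their targets sit at different distances from a fluorescent reporter gene. In eyeblink work, small random movements bulk larger in a poor learner's data and counterfeit abnormal onsets and peaks, so unequal learners need trial amplitude in the model.

Neither of your substrains is the poorer learner, however. With learned responses and spontaneous activity matched, stray movements contribute equally to both and cannot create a difference. Go ahead with the 0.1 threshold and per-mouse means, and report onset and peak differences with confidence intervals.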